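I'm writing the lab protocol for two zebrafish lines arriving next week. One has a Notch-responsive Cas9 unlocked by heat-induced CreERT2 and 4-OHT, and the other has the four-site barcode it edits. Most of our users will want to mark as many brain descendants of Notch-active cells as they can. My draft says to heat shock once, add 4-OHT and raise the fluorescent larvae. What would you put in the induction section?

Make cycling the default. It edits most brain barcodes, whereas one shock edits about a fifth and three widely spaced shocks barely improve a gel.

Specify 37°C for 35 minutes at 8 hours, then 10 µM 4-OHT overnight at 28.5°C. At 24 hours, tube carriers singly in 100 µl of that solution. Cycle 16 times between 37°C (25 minutes) and 28.5°C (45 minutes), refreshing after cycle four. Finish with four hours in drug at 28.5°C.

Cycling favours large deletions, so reserve your single shock for users wanting smaller deletions or sparse labelling.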